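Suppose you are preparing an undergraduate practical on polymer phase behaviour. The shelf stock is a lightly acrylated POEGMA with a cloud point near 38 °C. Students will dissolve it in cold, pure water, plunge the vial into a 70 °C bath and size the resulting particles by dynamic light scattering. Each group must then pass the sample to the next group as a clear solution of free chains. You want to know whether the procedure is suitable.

**1. Is sudden heating in water the right preparation for this class?**

Yes. It causes trouble when the goal is a permanent thiol-acrylate nanogel. Lightly acrylated POEGMA with oligo(lactic acid) side chains, heated in water with a dithiol and triethylamine, forms convincing particles that vanish on cooling. To get lasting ones, you drip those reagents from tetrahydrofuran into hot water.

Here, however, each group has to hand on dissolved chains. Particles that come apart are exactly what the practical requires, and a crosslinked batch would leave the next group without starting material. There is no reason to add organic solvent, dithiol or base.

**2. What should each group do?**

First, dissolve the polymer fully in cold, pure water, or collect the clear sample from the previous group. Record its scattering intensity at 25 °C as a baseline. Next, bring both the bath and the instrument's sample holder to 70 °C. Plunge the vial into the bath so that it passes quickly through the cloud point, which gives small, uniform aggregates. Move the sample to the instrument without letting it cool, wait for the temperature to settle, and record diameter and intensity using the viscosity of water at 70 °C. Finally, cool it to 25 °C and let the intensity return to baseline before passing it along. Students should describe the objects in their reports as temporary aggregates, or mesoglobules.

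**3. May a group substitute saline or culture medium for the water?**

No. Abrupt heating in 0.15 M salt gives aggregates around a micrometre across. Even without crosslinks, polymer of this kind heated in salt solution or DMEM leaves a precipitate that remains after cooling, which would spoil the handover. Put only pure water on the benches and run the practical as planned.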